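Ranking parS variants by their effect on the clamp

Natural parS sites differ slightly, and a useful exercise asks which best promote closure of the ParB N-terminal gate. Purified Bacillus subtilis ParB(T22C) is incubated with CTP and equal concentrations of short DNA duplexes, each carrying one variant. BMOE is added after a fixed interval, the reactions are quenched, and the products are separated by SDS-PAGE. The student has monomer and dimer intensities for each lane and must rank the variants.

Gate cross-linking misleads when it is used to estimate chromosome association in cells. There, hydrolysis-proficient ParB gives very little dimer despite accumulating near parS, while hydrolysis-blocked ParB closes largely without parS. This exercise uses purified protein and asks about closure itself. Under these conditions T22C gives a clear dimer with CTP and parS, so the ordinary analysis applies.

Subtract the local gel background from each band, and calculate dimer fraction as dimer divided by the sum of dimer and monomer. Include a reaction without BMOE to reveal pre-existing dimer, one without CTP, and one with nonspecific DNA. A known strong parS site serves as the positive control.

Keep protein concentration, temperature and timing identical, and check that the bands lie within the linear range of detection. Rank the variants by their increase over the nonspecific DNA control, using independent replicates to judge whether differences are reproducible. If several reach the same plateau, shorten the incubation or lower the DNA concentration. Report the ranking as the ability to promote gate closure.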